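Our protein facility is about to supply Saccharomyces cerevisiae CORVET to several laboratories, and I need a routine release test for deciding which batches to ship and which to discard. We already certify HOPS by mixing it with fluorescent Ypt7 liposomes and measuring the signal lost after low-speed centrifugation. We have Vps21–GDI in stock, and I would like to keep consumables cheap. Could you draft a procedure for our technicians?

The natural first move is to keep the HOPS liposomes and swap Ypt7 for Vps21. That could have you discarding good batches. Ordinary vacuole-mimic liposomes carry 1–2 mol% PI3P, and CORVET requires five to ten times as much for efficient tethering.

Budget for 10 mol%, and resist recovering the cost by shortening the ingredient list. A bare dilinoleoyl PC/PE base is inadequate even at that level, as is the palmitoyl-oleoyl version of the complete mixture. Write this composition into the specification.

| Component | mol% |
|---|---|
| Long-chain PI3P | 10 |
| Dilinoleoyl PC | 37.6 |
| Dilinoleoyl PE | 18 |
| Dilinoleoyl PS | 4.4 |
| Dilinoleoyl PA | 2 |
| Soy PI | 18 |
| Ergosterol | 8 |
| Diacylglycerol | 1 |
| Fluorescent PE | 1 |

Your technicians should then follow these steps.

1. Prepare 100 nm vesicles by extrusion.
2. Warm them at 30 °C for 30 minutes with 20 mM EDTA, 1 mM GTP and prenylated Vps21–GDI at a Rab-to-lipid ratio of 1:1,000. Finish by adding 25 mM magnesium chloride.
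3. Test each batch at 100 nM against 0.17 mM lipid, allowing 10 minutes at 27 °C. Include one tube with buffer replacing CORVET and another without Rab.
4. Measure fluorescence before a 5-minute spin at 2,500 × g, then measure the supernatant.
5. Report tethering as 1 − (supernatant signal / starting signal), beside both control values.

Set acceptance limits from your own repeated runs, and retain an active CORVET batch as a reference for each new lipid lot. A passing HOPS sample verifies the procedure but cannot qualify lipids for CORVET.

This formulation has had little independent checking. Before fixing the specification, vary PI3P up to 10 mol% or beyond, adjusting only PC. Whenever a batch reads low, review the lipids before rejecting it.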